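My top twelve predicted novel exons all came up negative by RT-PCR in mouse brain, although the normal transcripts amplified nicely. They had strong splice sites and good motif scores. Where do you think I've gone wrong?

Most likely the predictions are pseudoexons. Introns contain far more sequences with strong splice sites and good motifs than there are real exons, and in a tissue as heavily sequenced as mouse brain, most well-included exons are already annotated. Your normal products show that the RNA and RT worked, but don't exclude rare inclusion.

The quickest check is to search existing brain RNA-seq for junctions at your predicted boundaries, using Snaptron or recount3, and to look in VastDB. Reads joining both ends to neighbouring exons, in several samples, tell you which to pursue.

These are the causes I'd consider, likeliest first:

1. The ranking favours false positives. If there are no junction reads despite deep coverage of the host gene, rerank using SpliceAI, conservation of the exon and its flanks, and junction support. If you counted motifs only inside each candidate, try scoring them relative to about 100 nt of intron on each side, since real exons tend to have more enhancers and fewer silencers than their flanks, while most pseudoexons don't. That contrast is weaker for rarely included exons and may differ between human and mouse, so check that your method also recovers known alternative exons hidden from the annotation.
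2. The PCR misses a minor isoform. With flanking primers, the shorter normal product wins, and inclusion of a few percent or less is easily invisible. Pair a primer inside the candidate with one in a neighbouring exon, do this on both sides, and run about 35 cycles on DNase-treated RNA with a no-RT control. Sequence any bands, since unspliced RNA can amplify too.
3. The included transcript is destroyed by nonsense-mediated decay. Check whether each exon shifts the frame or adds a stop. If so, treat primary neurons or Neuro-2a cells expressing the gene with 100 µg/ml cycloheximide for 4 to 6 hours, alongside vehicle, using the Srsf3 poison exon as a positive control.
4. Inclusion is restricted to another age, region or tissue. Let the public reads guide your choice, or try embryonic brain and a few dissected regions.

For the next round, I'd test the best five or six with junction support, plus a known low-inclusion exon to show your sensitivity. If none has support and internal primers also find nothing, drop these twelve and start from unannotated RNA-seq junctions, using motif scores to prioritise those.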